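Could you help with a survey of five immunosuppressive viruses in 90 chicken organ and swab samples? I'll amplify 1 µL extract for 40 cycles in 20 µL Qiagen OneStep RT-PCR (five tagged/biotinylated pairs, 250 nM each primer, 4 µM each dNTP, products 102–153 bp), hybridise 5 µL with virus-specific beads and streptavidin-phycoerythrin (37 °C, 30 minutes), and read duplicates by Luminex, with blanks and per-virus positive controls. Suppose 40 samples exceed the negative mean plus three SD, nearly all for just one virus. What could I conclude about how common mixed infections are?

If mixed infections were missed despite good controls, the likely step would be competition during amplification, which single-virus controls never experience. Its importance depends on whether each target exhausts its own primers before the shared nucleotides run out.

At 4 µM each, 20 µL contains 320 pmol of dNTPs. Each double-stranded product consumes roughly 200 nucleotides, allowing only about 1.5 pmol in total, whereas each primer pair could make 5 pmol. The most abundant virus can therefore drain the nucleotides, leaving a scarcer one below cutoff however many cycles remain. Single-virus controls could still look convincing. Competition for reporter is less concerning, since total biotin is fixed by the primers.

At the kit's usual 400 µM each, all five pairs could run to completion using roughly a sixth of the nucleotides.

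As written, the survey would show that about 40 samples contain at least one virus, but not that mixed infections are rare, because it will tend to report only the dominant target. Check whether 4 µM is a transcription error, use 400 µM, and test mixtures at ratios up to 1:1,000. Any positives already obtained at 4 µM need retesting, ideally in singleplex.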